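An NAG PAM need not rule out a PE3b guide

For at least one site in a mouse cell line, adding an edit-matching (PE3b) nicking guide with an NAG PAM raises prime editing about 1.4-fold over using no nicking guide, with indels well below 1%. This happens with a plasmid-delivered SpCas9 prime editor and a pegRNA that installs silent changes alongside the correction. SpCas9 recognizes NAG only weakly, so the usual search covers NGG alone. That would miss such a guide and could leave you with no second guide, or with a PE3 guide, which also nicks unedited DNA and risks more indels.

PE3b guides are designed to nick mostly after the edit is made. That timing is a possible but unproven explanation for the low indels here. They could instead come from the site and edit design, or from a weak nick close to the first.

A complete editing strategy containing the NAG guide also corrects efficiently in primary mouse fibroblasts, and in mouse cortex and hippocampus after neonatal AAV delivery, with indels of about 2% or less, although the guide's own contribution in brain is unproven. In brain, this strategy is much cleaner than a PE3 strategy at a different mutation. In RNA-electroporated fibroblasts, the two give about the same ratio of correction to indels. An advantage over an NGG guide at the same site is unproven.

By default, search for PE3b guides at both NGG and NAG, and screen them alongside your NGG PE3 candidates. A clean gain from an NAG guide is unproven at other sites, in human cells or without silent changes, so check your own case.

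In your intended cells and with your intended delivery, compare the NAG guide, your best NGG guide and a non-targeting guide in triplicate. Keep the editor, pegRNA and total guide amount fixed, and sequence for correction and indels, using untreated cells for background. If the NAG guide corrects most among the options with acceptable indels, keep it. Otherwise, use the option that does, even if that means no nicking guide.

If editing is clean but low, screen dead guides about 30–60 bases from the pegRNA on either strand. Their 14–15-base spacers are designed for binding without cutting, although they can still direct cutting of purified DNA. The best raise correction about 1.2- to 2-fold, at the cost of a third guide and a screen for each target.

Carry your best combination forward, and recheck indels when you add a dead guide or move to sustained expression or animals.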